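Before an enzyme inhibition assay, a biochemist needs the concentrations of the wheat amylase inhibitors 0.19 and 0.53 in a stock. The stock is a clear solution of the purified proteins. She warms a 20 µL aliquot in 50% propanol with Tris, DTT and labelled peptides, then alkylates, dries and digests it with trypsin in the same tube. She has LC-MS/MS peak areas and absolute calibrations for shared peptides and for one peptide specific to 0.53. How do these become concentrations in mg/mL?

A peptide signal represents only the protein that reaches the digest and is cleaved. Labelled peptides compensate for ion suppression, but cannot account for protein left in a residue or poured away.

That matters when starting from flour. Hot propanol/Tris/DTT extraction with acetone precipitation can recover almost all bulk protein yet yield less summed inhibitor than mild ammonium bicarbonate. The shortfall particularly affects 0.19, 0.53 and WASI, and the CM types show no offsetting benefit. Experience differs between laboratories, so flour analysts should test both routes on replicate portions.

This stock is already dissolved, and the entire aliquot stays in one tube. Although the reagents look similar, no residue or supernatant is discarded. She can keep her preparation and derive the concentrations in the usual way.

1. Confirm that the shared peptides occur once in each protein and that the specific peptide belongs only to 0.53. Do this manually, since the proteins are about 94% identical and wheat databases are redundant.

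2. Divide each native peak area by that of its labelled partner. Both experience the same suppression, so it cancels.

3. Use the calibrations to convert these ratios into nanomoles in the whole digest. Call the mean for the shared peptides S and the amount of specific peptide U.

4. Each fully digested chain releases one copy of each of its peptides. The amount of 0.53 is therefore U, and the amount of 0.19 is S − U.

5. Multiply each amount by that protein's monomer mass in kDa to obtain micrograms. The monomer mass applies because peptides count individual chains.

6. Divide by 20 µL. The result is in µg/µL, which equals mg/mL.

As with any peptide assay, she should check that replicates agree and that longer digestion does not increase the result. She can then use these concentrations without an extraction correction.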